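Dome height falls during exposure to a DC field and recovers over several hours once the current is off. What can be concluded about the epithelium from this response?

The epithelium responds reversibly, but you cannot conclude that it transports fluid outward. My first guess would be electrotaxis: the field makes the surrounding monolayer migrate, which may strain the dome's rim until it leaks. This can deflate a dome that the same field would otherwise inflate.

If the same domes refill, the cells are capable of net transport afterwards and their junctions seal well enough to hold pressure. That argues against lasting, widespread damage, but height alone does not identify the mechanism.

A dome's volume reflects the balance between transport and leakage. Leakage could also increase without migration, through loosened tight junctions or a small rupture that later reseals. Alternatively, the field could reduce net ion transport or drive fluid out by electro-osmosis. The dome could also become lower without losing fluid, if its base widens or its shape changes. Recovery over hours fits ordinary refilling, so it need not imply slow repair.

First track the cells around each dome. If they migrate, titrate the PI3K inhibitor LY294002 to stall them and compare domes in stationary regions with drug-treated shams. Start near 25 µM for MDCK cells, since more can reverse migration, and other cells may differ. If deflation gives way to swelling, migration was probably masking inward transport.

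Also take z stacks every few minutes and measure volume and footprint. Constant volume indicates reshaping. Abrupt drops at different times in different domes suggest ruptures, whereas a smooth decline fits altered transport or a distributed leak. Increased entry of a small fluorescent tracer from the medium would support leakage, although its absence would not exclude a leak to ions. For that, measure transepithelial resistance in a comparably stimulated monolayer. If ouabain prevents recovery, refilling depends on the sodium pump.

Attributing the response to the field itself also needs controls, because domes collapse and refill spontaneously, and current can heat the medium or change its pH. Compare against a sham at the same temperature, use agar bridges and perfusion, and repeat across independent dishes. Until then, you can report that exposure is associated with a reversible reduction in dome height.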